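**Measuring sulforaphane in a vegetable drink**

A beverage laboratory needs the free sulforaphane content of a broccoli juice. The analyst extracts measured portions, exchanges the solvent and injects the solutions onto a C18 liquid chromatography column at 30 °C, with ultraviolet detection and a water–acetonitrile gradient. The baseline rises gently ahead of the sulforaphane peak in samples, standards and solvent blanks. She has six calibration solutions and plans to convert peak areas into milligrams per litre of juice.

A raised baseline before sulforaphane deserves attention in gas chromatography. There, minutes in a column well above 150 °C can convert the compound to 3-butenyl isothiocyanate, which emerges as a broad hump. The remedy is to hold the oven at 150 °C until sulforaphane has eluted.

This separation takes place in liquid at 30 °C, so the heat responsible for that loss is absent. The rise also appears in blanks, as expected when a gradient changes the absorbance of the mobile phase. Ordinary calibration is appropriate, and it proceeds as follows.

1. Equilibrate the column, then inject a blank and the six standards under the conditions used for the samples. Confirm that the blank has no peak at the retention time of sulforaphane.

2. Integrate the sulforaphane peak against its local baseline, using the same rule throughout. Leave out the background rise, since it does not come from the analyte.

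3. Fit the line A = mC + b, where A is peak area and C is concentration in µg/mL. Inspect the residuals for curvature.

4. Inject the extracts and calculate C = (A − b) / m. Dilute and repeat any that exceed the highest standard, and reinject a middle standard periodically to detect drift.

5. Multiply C by the final extract volume and any dilution factor, then divide by the volume of juice extracted. With both volumes in millilitres, the answer is in µg/mL, which equals mg/L.

6. Carry a spiked portion of juice through the procedure to check recovery, and use replicate extractions to estimate precision. Check that neighbouring peaks are resolved from sulforaphane.

The analyst can report the result as free sulforaphane, noting that it includes neither unhydrolyzed glucoraphanin nor sulforaphane bound to protein. It needs no correction for thermal breakdown in the column.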